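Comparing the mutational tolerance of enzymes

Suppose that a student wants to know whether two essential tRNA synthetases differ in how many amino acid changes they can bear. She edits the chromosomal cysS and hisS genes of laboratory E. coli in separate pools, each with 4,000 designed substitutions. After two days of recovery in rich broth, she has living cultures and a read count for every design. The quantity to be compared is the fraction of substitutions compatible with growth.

Scoring these counts directly would credit some lethal substitutions as tolerated. Defective cells linger, probably on spare enzyme capacity, and the gene that loses them more slowly gains the larger false advantage. No general correction factor is established.

The student should instead keep both pools growing exponentially by serial dilution, initially for 15 additional generations, counted by summing log2(final OD/starting OD). Every five generations, she sequences at similar depth per variant and plots the share of edits with fewer than about ten reads. She compares surviving fractions at a shared endpoint where both curves are level, passaging longer if necessary.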